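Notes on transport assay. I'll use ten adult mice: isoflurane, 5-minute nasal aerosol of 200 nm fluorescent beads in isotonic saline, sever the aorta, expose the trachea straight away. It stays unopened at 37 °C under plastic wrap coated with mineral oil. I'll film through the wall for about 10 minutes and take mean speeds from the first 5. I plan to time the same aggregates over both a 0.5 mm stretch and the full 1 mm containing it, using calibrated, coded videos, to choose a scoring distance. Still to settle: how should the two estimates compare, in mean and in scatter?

I first wonder whether the preparation changes transport as I watch. Isoflurane can slow cilia, saline adds surface liquid, beads gather mucus, and severing the aorta ends perfusion. Warmth encourages drying, but the oiled wrap limits that, and neither oil nor plastic touches the lumen. These could shift absolute speed, yet both measurements share them. At a rough 2 mm/min, the crossings take 15 and 30 seconds and overlap, so drift would have to be implausibly fast to separate them.

Could the wall and oily wrap blur positions enough to matter? A rough 10 to 20 μm error is 2 to 4% of the short distance and half that of the long one, probably small beside real variation between aggregates.

I therefore expect essentially equal, strongly correlated means, with somewhat more scatter over 0.5 mm. Its endpoint error will be about double, and variation from brief, independent speed fluctuations about 1.4 times larger, which can also nudge its mean slightly upward. Persistent differences between aggregates and mice are shared, so total scatter will differ less, especially for mouse averages. I would choose 1 mm where aggregates stay visible, with 0.5 mm costing little precision.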